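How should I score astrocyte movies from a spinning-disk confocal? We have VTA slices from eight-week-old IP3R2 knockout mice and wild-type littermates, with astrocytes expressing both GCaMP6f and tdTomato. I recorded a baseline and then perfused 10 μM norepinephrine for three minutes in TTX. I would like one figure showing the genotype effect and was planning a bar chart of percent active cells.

Open your wild-type movies first. Almost every soma can respond at that concentration, but VTA results differ between labs, and even 40 μM may do nothing obvious. Nobody knows why. If yours are flat, run hippocampal slices as a positive control before drawing conclusions about the knockout.

If they respond, your two bars could look almost identical. Most knockout somata may still cross threshold, with a steady elevation roughly a third as tall as the wild-type oscillations. Counting discards that difference on any microscope.

Draw somatic outlines on tdTomato so that activity does not determine selection. Compute (F − F0)/F0 from the pre-drug frames, and turn off rolling baseline correction, which can subtract a plateau away. Analyze the minute after the field average rises two standard deviations above baseline. Plot maximum and area by genotype beside representative traces. Skip peak frequency, because plateaus lack separable peaks.

The knockout pattern has limited support, so see whether your own traces show it. Absolute amplitudes depend on the instrument, so report ratios to littermates imaged with identical settings.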